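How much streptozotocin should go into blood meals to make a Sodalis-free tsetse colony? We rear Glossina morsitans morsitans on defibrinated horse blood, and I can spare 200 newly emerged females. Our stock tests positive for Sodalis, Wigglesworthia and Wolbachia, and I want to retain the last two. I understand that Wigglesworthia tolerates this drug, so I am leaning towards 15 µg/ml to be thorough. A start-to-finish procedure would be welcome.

Use 0.5 µg/ml and give it at every meal. At that level, mothers go on reproducing and you can recover offspring that lack Sodalis.

You are right that Wigglesworthia tolerates 15 µg/ml, but the ovaries do not. Across 2.5–20 µg/ml they waste away, and females stop depositing after their first cycle even with a full complement of the obligate symbiont. Direct toxicity is the likely cause, although the mechanism is unknown. Your 200 females would give no more than 200 larvae in their lifetimes, and probably fewer, instead of a fresh batch each cycle.

Begin dosing at emergence and offer treated blood about every two days. Set aside some females on plain blood as controls. No injections are needed. Mate both groups three to four days after emergence, and leave the treated group on the drug while it breeds.

Calculate larvae per surviving female in each group, cycle by cycle. The second cycle is the earliest informative one, because a female becoming sterile can still deliver her first larva. If deposition halts, examine the ovaries and assay Wigglesworthia to help separate drug injury from loss of the symbiont.

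Retain every pupa, including the earliest, in containers labelled by cycle. Test offspring from each container for Sodalis with qPCR for a single-copy gene such as exochitinase, and with microaerophilic culture. Untreated flies should be positive in both. Express Wigglesworthia and Wolbachia as genome copies per host genome, and compare them with untreated flies of the same age.

Finally, mate flies from the cleared cohorts with one another on unmedicated blood. Verify clearance in their progeny and screen the colony fortnightly.

Your species and diet match those behind this dose, but it has been established in only one colony, so let your own control cage confirm that fecundity holds.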